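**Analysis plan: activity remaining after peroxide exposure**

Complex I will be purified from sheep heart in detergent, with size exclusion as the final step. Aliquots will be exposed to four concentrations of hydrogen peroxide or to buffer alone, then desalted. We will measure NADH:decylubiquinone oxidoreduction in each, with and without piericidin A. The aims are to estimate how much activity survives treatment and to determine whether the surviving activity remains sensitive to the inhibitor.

**Choice of assay.** Residual NADH oxidation can be misattributed when a preparation contains the alternative dehydrogenase NDH2. This occurs with Yarrowia lipolytica complex I, where co-purified NDH2 can lend inactive enzyme a piericidin-insensitive rate. Sheep, like other mammals, lack NDH2. That source of error is absent from our material, and NADH will be the donor throughout.

**Rates.** We will fit a line to the initial part of each trace of absorbance at 340 nm minus 380 nm. Slopes will be converted using an extinction coefficient of 4.81 mM⁻¹ cm⁻¹ and the cuvette path length, and expressed as µmol NADH oxidized per minute per milligram of protein. Replicate traces will be averaged within each preparation.

**Outcomes.** Quinone reductase activity will be calculated as the uninhibited rate minus the rate with piericidin A. Sensitivity will be that difference divided by the uninhibited rate. We will plot both against peroxide concentration and report surviving NADH:decylubiquinone activity as a percentage of the buffer-treated aliquot from the same preparation.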